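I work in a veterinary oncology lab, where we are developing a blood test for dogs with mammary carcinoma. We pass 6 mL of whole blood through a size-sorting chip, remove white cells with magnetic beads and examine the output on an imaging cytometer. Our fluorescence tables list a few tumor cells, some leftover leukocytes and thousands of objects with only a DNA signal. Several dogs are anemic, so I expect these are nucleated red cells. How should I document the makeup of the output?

Your output consists of whatever is large enough to be collected and escapes the beads. Nucleated red cells can do that, but so can bare nuclei, which have lost the surface antigens that beads and staining antibodies recognize. They can considerably outnumber erythroblasts, and further surface antibodies would leave them blank. Give them a positive stain.

1. Add fluorescent concanavalin A, a lectin that binds mannose-containing glycans of the nuclear envelope. Include DRAQ5, your tumor markers, CD41, and leukocyte and erythroid reagents validated in dogs, corresponding to human CD45/CD16 and glycophorin A. Record brightfield too.
2. Titrate the lectin on intact canine cells and deliberately isolated nuclei, and choose a threshold that separates them. Cell surfaces also bind it, and permeabilization exposes internal membranes. If you must fix, try staining first and confirm that the separation persists.
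3. Remove tumor-marker-positive events. Call lectin-only events bare nuclei, leukocyte-marker-only events leukocytes, and erythroid-marker-only events erythroblasts. Call CD41-only events megakaryocytes when the membrane staining is continuous and the morphology fits. CD41 specks are platelets and do not decide identity. Leave other patterns unclassified.
4. Divide each count by 6 mL, and separately by the total of DNA-positive, tumor-marker-negative events.
5. Verify in brightfield that the scored nuclei have no cytoplasm, and put healthy dogs' blood through the same procedure.

In human preparations these four classes can cover over nine tenths of the background. If you get much less, revisit staining and thresholds before buying antibodies to rarer lineages. The human evidence is thin and may not carry over to dogs, and an anemic patient could indeed have many erythroblasts, so report each animal separately. The lectin cannot tell you where a nucleus came from or whether processing released it, and unclassified events may still include tumor cells lacking your markers.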